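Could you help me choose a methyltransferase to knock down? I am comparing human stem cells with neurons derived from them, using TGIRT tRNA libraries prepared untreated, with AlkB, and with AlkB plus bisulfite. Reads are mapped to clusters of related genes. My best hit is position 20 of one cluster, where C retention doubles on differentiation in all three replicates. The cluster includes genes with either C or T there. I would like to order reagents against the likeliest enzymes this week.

Hold the order until you know which transcripts supply those Cs. Position 20 is not an established m5C site, and uridine there can carry a modification, probably acp3U, that resists AlkB and often reads as C after TGIRT. If neurons simply express more of the T genes, retention could double reproducibly without any methylation.

1. Sort reads by distinguishing bases elsewhere in the tRNA. Sorting on position 20 would put the miscalled reads in the C group.
2. For each cell type, use the AlkB-only library to measure f, the share of C-encoding transcripts, and e, the frequency of C calls among U-encoding transcripts.
3. Calculate the retention expected without m5C, which is (1−f)·e. Do not just divide retention by f, because that inflates this background.
4. Check whether bisulfite retention clearly exceeds the background or persists in independently assigned C-encoding reads.

Proceed with knockdowns only if that remaining signal changes on differentiation. If nothing remains, report probable uridine misincorporation and choose another target, since your screen could be chasing an enzyme that does not exist.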